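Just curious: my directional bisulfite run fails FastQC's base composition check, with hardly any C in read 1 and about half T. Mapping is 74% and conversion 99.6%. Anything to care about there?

No, that's just what a directional bisulfite library should look like. Unmethylated Cs are read as T, so read 1 loses nearly all its C and ends up about half T. Read 2, if you have one, shows low G and high A instead. FastQC fails it because it assumes unconverted DNA, and it may flag GC content for the same reason.

Your 74% mapping and 99.6% conversion are both healthy, so carry on. When you extract methylation, glance at the M-bias plot and ignore any end positions where it isn't flat.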